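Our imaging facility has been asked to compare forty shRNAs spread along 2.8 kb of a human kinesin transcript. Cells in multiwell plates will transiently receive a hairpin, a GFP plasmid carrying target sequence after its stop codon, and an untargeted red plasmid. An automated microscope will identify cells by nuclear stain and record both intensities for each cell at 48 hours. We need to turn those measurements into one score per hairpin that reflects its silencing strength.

The fluorescence a hairpin leaves behind depends on the reporter as well as on the hairpin. Inserts of 1.5–3 kb can understate silencing, and sites farther from GFP tend to leave more signal. Altered folding or continued translation after distant cleavage might explain this. Either would happen inside the cell, so a microscope should inherit the bias just as a cytometer does.

1. Define the signal. Silencing both dims cells and pushes some below detection. For each colour, therefore, multiply the percentage of positive cells by their background-subtracted geometric mean intensity, giving G and R.
2. Write approximately G = b × t × s, where b is the reporter's baseline brightness, t covers delivery and nonspecific effects, and s is the fraction of expression surviving silencing. Untargeted red follows R = c × t, with c constant.
3. For the same reporter with empty hairpin vector, s = 1. Hence G/G₀ = s × t/t₀ and R/R₀ = t/t₀.
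4. Divide to isolate s. Percentage knockdown is then 100 × [1 − (G/G₀)/(R/R₀)].
5. Notice what has not cancelled. Length and position act within s itself, so they survive normalisation even when all forty hairpins share one construct. Their influence is too irregular to subtract.
6. Reduce it physically instead. Divide the 2.8 kb into native fragments of about 400–650 bp, cloned individually in sense orientation directly behind the stop codon. Keep sites near GFP with a few dozen flanking bases, and score each hairpin on its own fragment.
7. Since b now varies, give each fragment empty-vector and non-targeting wells. Prefer scores above about 75% with R/R₀ close to one.
8. Estimate the remaining uncertainty from sites shared by overlapping fragments. Hairpins separated by less than that disagreement are tied.

The evidence is narrow and establishes no optimal length. Plot score against junction distance, move suspect sites closer, and validate finalists on the native kinesin transcript.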